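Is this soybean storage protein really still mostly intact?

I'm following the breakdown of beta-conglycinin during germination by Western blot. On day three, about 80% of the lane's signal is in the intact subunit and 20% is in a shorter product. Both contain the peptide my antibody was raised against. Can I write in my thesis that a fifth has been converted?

Not yet. Even after denaturation, an antibody can detect two forms containing its epitope with very different efficiencies. How often this happens is unclear, so test yours.

Partially digest purified subunit to produce the same fragment, then run equal loads for Coomassie staining and blotting, keeping both linear. Divide each stained band's intensity by its sequence-calculated mass to estimate relative moles. Blot intensity divided by that amount gives the form's response factor. Divide your seedling signals by their respective factors before calculating percentages. Until then, your 20% describes only signal.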